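A schedule that suits vigorous specimens can make a delay look like a lost ability. In rat brain slices, the capacity to weaken synapses under slow stimulation develops over hours after cutting, and later in old tissue. At four hours, old slices seem deficient, but by six they have nearly caught up. Equal waiting does not ensure equal readiness.

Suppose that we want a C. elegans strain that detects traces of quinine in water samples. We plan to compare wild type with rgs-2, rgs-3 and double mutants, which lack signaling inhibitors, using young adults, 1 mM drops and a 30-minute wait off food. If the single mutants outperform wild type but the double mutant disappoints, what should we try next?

The most heavily altered strain gets only one chance, at a time that suits the milder ones. Whatever adjusts slowly will be caught unfinished. Removal from food starts a clock, as cutting does for the slice, and discarding the double mutant would mean losing a sensitive strain.

Unlike the slices, these mutants go beyond catching up. They pass from poor avoidance to hypersensitivity, the singles by 30 minutes and the double by about 45. Its response to 10 mM becomes normal only around 60.

The next experiment is therefore a time course. Test separate groups of all four genotypes at 10, 30, 45 and 60 minutes with buffer, 1 mM and 10 mM quinine. Subtract the wild-type response at each point, and continue if a curve is still rising. Choose the strain and its waiting time from these curves, then confirm both with fresh animals.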